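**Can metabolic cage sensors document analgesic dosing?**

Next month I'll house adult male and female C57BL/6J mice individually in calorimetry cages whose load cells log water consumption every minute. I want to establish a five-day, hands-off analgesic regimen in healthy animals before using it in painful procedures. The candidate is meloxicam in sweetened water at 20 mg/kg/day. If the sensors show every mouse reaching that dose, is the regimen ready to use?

**Accepted answer**

No. Your load cells will measure drinking very well, but the trouble occurs at the intended dose. Mice go from plasma levels within or above the estimated therapeutic range in the morning to levels below it late in the light phase. Rapid clearance together with heavier drinking at night is the probable cause. What that means for pain is less clear, as the target range was adopted from cats and dogs.

The gut damage is reason enough to choose something else. After five days, both sexes have patches of mild to moderate inflammation in the stomach and small intestine. Overt illness falls mainly on females. Something like one in four loses 10–20% of her weight, and one in ten reaches a humane endpoint, even when given fluids.

Make carprofen your candidate, because its concentration holds steadier, and test it in this order.

First, record baseline body weights and continue daily. Second, after 24 hours of dosing, collect plasma from a few males and a few females as darkness ends and as the light period ends. Use identically housed companion animals if bleeding would spoil your calorimetry. Third, alter the regimen if the evening drug level is low or any mouse loses marked weight, even if you blame the unfamiliar cages. Fourth, submit stomach and small intestine for histology, since a flat weight curve doesn't clear the gut. Finally, when you introduce the painful procedure, score its characteristic pain signs and keep rescue medication on hand. It would be premature to call carprofen the better painkiller, and pain-free animals won't settle that.

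If you're tempted to inject meloxicam instead, 5 mg/kg under the skin buys up to six hours of estimated therapeutic levels, with actual relief still to be checked. Repeating 10–20 mg/kg can produce stomach ulcers or kill, and safe, uninterrupted dosing with less has not been worked out.

Use next month's cage time to validate carprofen.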